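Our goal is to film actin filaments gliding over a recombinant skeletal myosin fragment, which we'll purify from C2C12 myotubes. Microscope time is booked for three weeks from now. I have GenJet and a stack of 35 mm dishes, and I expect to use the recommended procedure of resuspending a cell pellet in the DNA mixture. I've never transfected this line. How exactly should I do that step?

Skip the pellet and let the myoblasts reach about 95% confluence in their dishes. GenJet transfection in suspension can yield cultures that look barely differentiated and contain little myosin, for reasons nobody has established. That would cost one of your three weeks. Cells transfected while attached express much better.

Prepare each dish's complexes from 2 µg DNA and 8 µL reagent in 200 µL serum-free DMEM, allowing 15 minutes at room temperature. Exchange the medium on the cells for another 200 µL of serum-free DMEM and pipette the complexes in. Don't economize on this 400 µL total, as expression drops without the extra liquid, most likely from poor coverage.

After 20 minutes at 37 °C, you can top up with 2 mL warm growth medium. Rinse with DPBS 3.5 hours later and begin daily feeds of differentiation medium containing 2% horse serum and 1 µM insulin.

Seed the dishes now and harvest on day 7, leaving the remaining time for purification before your gliding assay.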